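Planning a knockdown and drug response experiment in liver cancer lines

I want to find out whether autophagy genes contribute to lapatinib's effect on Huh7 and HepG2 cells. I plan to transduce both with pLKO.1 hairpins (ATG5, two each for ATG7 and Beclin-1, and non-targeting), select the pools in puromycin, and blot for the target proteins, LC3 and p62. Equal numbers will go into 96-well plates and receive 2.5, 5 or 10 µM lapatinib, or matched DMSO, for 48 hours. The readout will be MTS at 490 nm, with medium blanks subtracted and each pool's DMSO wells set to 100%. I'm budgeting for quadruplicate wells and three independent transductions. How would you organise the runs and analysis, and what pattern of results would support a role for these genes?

Your key comparison is between each knockdown and the non-targeting pool, so I'd ask what else separates them. Transduction, puromycin and hairpin expression could all shift lapatinib sensitivity, but your control goes through the same steps. To mimic a rescue, those stresses would have to differ substantially and consistently between pools, which is unlikely with similar viral doses and matched selection. Sequence-specific off-target effects don't cancel that way, but they would hardly produce agreement across five hairpins and three genes. Only a result confined to one hairpin, including ATG5 alone, would be weak.

Setting each pool's DMSO wells to 100% removes baseline differences in seeding and MTS reduction per cell. It doesn't fully remove growth rate differences, because slower cells can look resistant to a cytostatic drug. Over roughly one to two doublings, a large false rescue would need marked slowing, which should show in your raw DMSO readings. If those are similar, I wouldn't worry.

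I'd go ahead as planned. Run all six pools together for each line and transduction, after the same recovery from puromycin, with each pool's DMSO wells and the non-targeting control on the same plate as its treated wells. Blot at seeding and keep MTS within its linear range. Average the quadruplicates, then analyse each line by hairpin and dose, with transduction as a block (n = 3), comparing each hairpin with non-targeting.

If these genes contribute to lapatinib's effect, you should see higher relative MTS signal in the knockdowns at doses that clearly inhibit the control, with both ATG7 hairpins, both Beclin-1 hairpins and ideally ATG5 agreeing. The blots should show target loss, generally with less LC3-II and more p62, though Beclin-1 loss may change LC3 less. Consistently lower signal would indicate protective autophagy, while overlapping curves despite impaired autophagy would argue against a major role.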